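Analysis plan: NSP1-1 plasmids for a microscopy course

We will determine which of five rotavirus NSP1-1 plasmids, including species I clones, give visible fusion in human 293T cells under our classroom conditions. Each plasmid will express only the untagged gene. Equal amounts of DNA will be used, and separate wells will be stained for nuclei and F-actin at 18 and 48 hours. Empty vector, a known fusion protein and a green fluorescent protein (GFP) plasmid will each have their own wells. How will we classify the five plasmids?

We will score the wells directly for syncytia, meaning cells with several nuclei inside one actin boundary. A run will be valid when the known fusion protein produces syncytia and the GFP wells show successful transfection. Empty vector will define the background.

We considered the false negatives that occur when GFP is translated from the candidate's own transcript through an internal ribosome entry site (IRES). In 293T cells, two species I NSP1-1 proteins show no detectable fusion from such constructs at about 48 hours, although they fuse weakly at 18 hours when expressed alone. The contributions of construct and scoring time have yet to be separated. Neither explanation affects our design, because our genes have no reporter cassette and both times are already covered.

No additional arm is needed. In a valid run, plasmids with clear fusion above background at either time will be classed as suitable, with that time recorded. We will record the rest as giving no detectable fusion under these conditions, and teach with the suitable ones.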